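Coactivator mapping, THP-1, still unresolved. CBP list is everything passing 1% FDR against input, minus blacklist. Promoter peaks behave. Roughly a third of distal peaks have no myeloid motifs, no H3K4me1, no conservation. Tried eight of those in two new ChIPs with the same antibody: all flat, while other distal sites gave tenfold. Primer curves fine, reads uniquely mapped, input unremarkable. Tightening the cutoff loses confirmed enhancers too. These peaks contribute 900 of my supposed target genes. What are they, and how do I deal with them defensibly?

My best bet is that most are false peaks in closed chromatin, from noise in the original ChIP library. They fail fresh ChIPs and lack enhancer features, and the caller's 1% FDR depends on its background model and doesn't measure reproducibility. Antibody cross-reactivity should have repeated.

- Real CBP sites are mostly open, so I'll keep peaks whose best 250 bp overlaps DNase or ATAC regions, saving the rest separately. A public THP-1 or monocyte map should serve, provided differentiation and stimulation match. Failing that, I'll use independent H3K27ac, acknowledging the bias towards known enhancers.
- I'll also call any replicates separately at p < 0.01 and keep peaks passing IDR at 0.05. If I have only one library and doubts remain, I'll sequence the two new ChIPs.
- I'll check that the filter drops my eight failures and keeps the confirmed enhancers, then test 10 to 15 random sites each from retained peaks, dropped peaks and open regions without peaks. Some real sites will be lost, but only retained peaks should commonly reach twofold enrichment.

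Then I'll rebuild the gene list, reporting how many of the 900 survive.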